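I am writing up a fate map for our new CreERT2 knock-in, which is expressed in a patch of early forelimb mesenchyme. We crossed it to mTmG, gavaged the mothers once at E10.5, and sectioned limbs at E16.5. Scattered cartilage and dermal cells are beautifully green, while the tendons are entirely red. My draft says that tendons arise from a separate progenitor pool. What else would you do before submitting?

I would test that sentence with another reporter. A single dose gives Cre little time to act, and Rosa26 alleles can respond so differently that labeled cell numbers differ by an order of magnitude or more. Beautiful cartilage labeling can therefore coexist with an overlooked tendon contribution.

Mate heterozygous knock-in animals with R26R-EYFP/mTmG partners and keep your gavage schedule. From each driver-positive embryo, dissociate one forelimb and determine the percentage of live cells labeled. Compare EYFP with mTmG among siblings, repeating across several pregnancies. EYFP is the more sensitive choice for Wnt2-CreERT2, but that ranking may not carry over to your line.

Cut the opposite limb into thick sections, boost the signal with anti-GFP, and calculate the proportion of labeled cells expressing scleraxis. Should tendon labeling appear, verify it with tenomodulin, uninduced controls, and a check of driver expression at E10.5.

If you must submit sooner, remove the separate pool and write, "We detected no tendon labeling, although incomplete reporter recombination could have concealed a contribution."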